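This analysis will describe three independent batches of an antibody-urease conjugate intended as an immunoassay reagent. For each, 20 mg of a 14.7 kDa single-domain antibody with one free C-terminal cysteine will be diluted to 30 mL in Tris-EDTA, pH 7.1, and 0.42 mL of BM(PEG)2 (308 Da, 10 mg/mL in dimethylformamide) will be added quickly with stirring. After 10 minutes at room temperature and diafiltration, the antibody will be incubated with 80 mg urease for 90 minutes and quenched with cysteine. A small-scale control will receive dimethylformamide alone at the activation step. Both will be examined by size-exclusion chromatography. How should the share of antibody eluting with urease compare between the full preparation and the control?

I'll start with the amounts. The antibody comes to 1.36 µmol, about 45 µM, and 4.2 mg of BM(PEG)2 is 13.6 µmol, a tenfold molar excess. At pH 7.1, with roughly 0.45 mM linker, accessible cysteines should react within ten minutes, and 1.4% dimethylformamide should be harmless.

My first concern is that the linker has two identical ends, so an activated antibody could capture another and form a dead-end dimer. To spoil the preparation, that would have to consume much of the antibody. Yet each thiol initially faces twenty maleimide groups on free linker, against an average of about half a group on activated antibody over the reaction. I estimate roughly 5% of the antibody ending up in dimers, and quick addition with stirring keeps the excess effective. That is a minor loss.

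Next I wonder whether the remaining maleimide will survive and find a partner. Hydrolysis and reaction with Tris are slow at this pH, so prompt diafiltration should preserve most of it while removing free linker that would otherwise cap urease thiols. Assuming the usual jack bean enzyme, 80 mg is about 0.88 µmol of subunits, so I need only about 1.5 antibodies per subunit. Each subunit has several accessible cysteines, which should be enough.

Could the control attach anyway? Its free cysteine might form a disulfide with urease, but EDTA slows metal-catalysed oxidation, no oxidant is added, and the cysteine quench would tend to reverse such links.

I therefore expect a much larger share of antibody to elute with urease in the full preparation, probably a majority, although the exact yield needs measuring. It should appear in the early peak at or slightly ahead of the roughly 545 kDa urease hexamer, with smaller amounts of free antibody and dimer later. In the control, little or none should accompany urease, and nearly all should elute as monomer with perhaps some disulfide dimer.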